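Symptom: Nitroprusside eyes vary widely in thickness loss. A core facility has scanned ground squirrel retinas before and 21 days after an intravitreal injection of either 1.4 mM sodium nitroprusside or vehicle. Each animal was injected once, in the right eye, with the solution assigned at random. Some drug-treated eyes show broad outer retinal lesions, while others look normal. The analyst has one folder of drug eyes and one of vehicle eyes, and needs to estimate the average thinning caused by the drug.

The usual first move is to compare mean loss between the two folders, and here that is correct. Vehicle eyes become a doubtful reference when they belong to squirrels that received a damaging nitroprusside dose on the other side. Limited evidence indicates that such eyes can degenerate as well, which narrows the gap between drug and vehicle. In this facility, each squirrel received just one solution, so every vehicle eye comes from an animal that was never exposed to the drug.

Carry on with the ordinary two-group analysis. Average several registered sites in each injected eye, keeping the reader masked, and compute 1 − final thickness/initial thickness. Take the drug group's mean minus the vehicle group's mean, and give a Welch confidence interval, which allows the groups to have different spreads.

The scatter is no reason to change the reference group. Nitroprusside lesions are patchy, and some animals do not respond. Keep those animals in the average, plot the individual values, and state how many developed lesions.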